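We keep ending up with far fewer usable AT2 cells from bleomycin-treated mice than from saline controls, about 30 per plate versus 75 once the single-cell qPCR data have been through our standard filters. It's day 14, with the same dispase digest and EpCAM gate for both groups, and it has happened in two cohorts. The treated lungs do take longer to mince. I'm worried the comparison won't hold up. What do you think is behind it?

My best bet is that your filters reject injured AT2 cells, which would bias the comparison. Tally why each well failed:

1. Good housekeepers but low Sftpc suggests transitional cells, common at day 14. Check Krt8 and Cldn4, and retain them as a separate group.
2. Weak or absent housekeepers suggest damaged cells or debris. Mince cold, match handling times and tighten viability gating. Add collagenase for both groups if fibrotic tissue remains undigested.
3. Scgb1a1, Foxj1 or Ptprc without AT2 markers suggests the gate is catching other cells. Exclude CD45 and add MHCII, or use an Sftpc lineage label.

Reanalyse per mouse with both original and relaxed filters. If the conclusion changes, check it with pro-SPC and KRT8 staining on sections.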